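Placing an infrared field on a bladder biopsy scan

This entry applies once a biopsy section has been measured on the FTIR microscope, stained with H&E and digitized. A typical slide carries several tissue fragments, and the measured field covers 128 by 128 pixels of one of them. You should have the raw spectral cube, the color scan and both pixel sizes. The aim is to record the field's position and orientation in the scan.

The natural first attempt is to maximize mutual information (MI) between clustered versions of the images. Around biopsy fragments, however, many windows mix tissue with glass, and MI treats a spectral tissue cluster on glass as a valid correspondence. Such windows can outrank the correct one even with a dedicated background class, so never skip step 5.

1. Set infrared pixels with low raw integrated absorbance to label 0. Scatter-corrected spectra are unsuitable because their implicit normalization makes empty areas resemble tissue.

2. Estimate the scan's glass color and subtract it in optical density space to remove the tint. Set near-white pixels to 0 as well.

3. Resample to equal pixel size so that pixels can be paired. Reduce the foreground to labels by k-means, initially with eight clusters for spectra and ten for color.

4. At every position, calculate the joint label frequencies p(i,j) and MI = Σ p(i,j)·log₂[p(i,j)/(p(i)p(j))], where p(i) and p(j) are the marginals. Include label 0, because the next step needs b = p(0,0) and m, the total frequency of pairs with exactly one 0.

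5. Rank positions by restricted mutual information, MI + m·log₂(1−α) + b·log₂(1 + αm/b), and keep the highest. Begin with α = 0.25, and treat the final term as zero if b = 0. The added terms softly penalize tissue–background pairs and leave urothelium, stroma and muscle free to match any stain cluster.

6. If rotation or scaling makes a full search impractical, score a coarse grid and keep halving its spacing near the best candidates, without altering the images. Take each starting spacing from the peak width of the field registered against itself, so that the grid does not step over the peak.

7. Accept the match when internal structures overlay, m is small, and other α values and cluster counts give the same place, since a top score alone proves little.

Without an identifiable spectral background, the penalty merely steers away from glass, so examine fields with holes by eye. The procedure has not been tested on serial sections or nonlinear deformation.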